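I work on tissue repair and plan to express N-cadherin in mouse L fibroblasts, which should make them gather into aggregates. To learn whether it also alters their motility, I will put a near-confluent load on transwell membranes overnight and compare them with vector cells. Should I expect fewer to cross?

The aggregation is what stands out. In C4-2 prostate cancer cells, the adhesion molecule L1CAM lowers crossing in dense, long assays when overexpressed, but raises it in sparse, short ones. Your fibroblasts may behave differently, so test for this before predicting a direction. In 24-well inserts, run 2 × 10⁵ cells for 16 hours alongside 2 × 10⁴ for a shorter, piloted time. Divide each count by its own vector control. If the ratios disagree, report both, and track single cells before attributing either to individual motility.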